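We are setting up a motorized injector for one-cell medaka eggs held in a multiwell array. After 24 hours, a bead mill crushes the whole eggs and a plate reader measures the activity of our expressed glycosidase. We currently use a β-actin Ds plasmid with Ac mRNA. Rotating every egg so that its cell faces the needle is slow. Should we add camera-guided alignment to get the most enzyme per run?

Skip alignment, switch to ef1αA and aim into the yolk. Milling recovers protein made outside the embryo too, and this pairing gives roughly 3.5-fold the cytoplasmic activity. Changing the promoter is essential: ef1αA, β-actin and capped mRNA are similar in the cell, but only ef1αA benefits appreciably from yolk delivery.

Dispense 2–4 nL of 10 ng/µL Ds plasmid plus 100 ng/µL Ac mRNA, load a quarter more eggs to cover deaths, and mill after one day at 28°C. Evidence across proteins is thin, so verify the gain by assaying your glycosidase from both sites.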